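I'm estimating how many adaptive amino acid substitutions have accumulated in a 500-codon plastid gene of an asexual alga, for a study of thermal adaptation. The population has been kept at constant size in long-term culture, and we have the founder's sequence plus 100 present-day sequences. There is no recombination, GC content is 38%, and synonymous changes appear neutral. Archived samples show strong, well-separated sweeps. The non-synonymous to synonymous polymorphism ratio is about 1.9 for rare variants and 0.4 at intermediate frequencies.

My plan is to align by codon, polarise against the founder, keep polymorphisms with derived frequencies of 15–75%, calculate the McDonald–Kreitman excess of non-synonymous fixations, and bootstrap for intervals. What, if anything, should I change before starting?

The founder gives direct polarisation, and codon alignment of one gene should be straightforward. A GC content of 38% is unremarkable, and mutational bias largely cancels when polymorphism and divergence come from the same sites. Constant size and neutral synonymous changes remove two other common worries.

The fall from 1.9 to 0.4 suggests many deleterious amino acid variants held at low frequency. The usual 15% cutoff discards these on the assumption that they almost never fix. Raising it further should change little once the ratio levels off, while lowering it to zero and counting every variant equally would exaggerate their contribution. What matters is how often they actually fix here.

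Without recombination, a strong sweep fixes whatever its founding genome carried. If the beneficial mutation arises on a roughly random background, a variant at 2% has about a 2% chance of being carried to fixation, provided its cost is small beside the advantage. Many rare variants can therefore supply an appreciable share of substitutions. A baseline of 0.4 omits those passengers, and the calculation would label them adaptive.

The appropriate baseline is thus the load on a typical genome before a sweep, which means weighting each variant by its derived frequency. That ratio probably lies between 0.4 and 1.9, and could be near the lower end if common variants dominate the sum. Because sweeps are well separated, competition between beneficial lineages is a smaller concern.

I would drop the 15–75% window and sum derived frequencies over all segregating variants, separately for each class. The estimate is then non-synonymous fixations minus synonymous fixations multiplied by that weighted ratio. As a check, I would recompute the ratio from archived samples taken just before sweeps, since present diversity may still be recovering. Intervals should come from forward simulations with complete linkage, because bootstrapping codons ignores their shared genealogy. I am confident about the direction of the original bias, but unsure of its size, and with only 500 codons the corrected estimate may well include zero.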